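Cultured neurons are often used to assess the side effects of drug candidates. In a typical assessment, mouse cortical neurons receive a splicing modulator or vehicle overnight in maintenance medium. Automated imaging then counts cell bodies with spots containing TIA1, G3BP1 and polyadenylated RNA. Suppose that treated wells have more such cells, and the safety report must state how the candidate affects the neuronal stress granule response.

A report of "enhanced stress granule formation" could mistake both the structure and the direction of the effect. These labels also mark madrasin-type puncta, while splicing inhibition impairs true granule assembly, probably by depleting cytoplasmic mRNA. Resting neurons offer almost no granules against which to see that impairment.

Measure the response by provoking it. Split candidate and vehicle wells into unchallenged and arsenite-challenged groups, starting from 0.25 mM for the last 30 min. Fewer positive cells or smaller granules than in challenged vehicle wells indicate suppression. The supporting evidence comes from human cancer lines, so adjust arsenite until control neurons respond reliably, vary the pretreatment time, and repeat with thapsigargin.

Classify the original spots against the arsenite reference. Canonical granules concentrate eIF3b, eIF4B and RPS6, disperse in cycloheximide (100 μg/ml, 30 min), are inhibited by prior ISRIB (5 μM, 3 h), and accompany increased eIF2α phosphorylation. Consider the whole pattern, since noncanonical granules can miss individual criteria. Spots that fail overall, or remain untested, are reported as "stress-like granules".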